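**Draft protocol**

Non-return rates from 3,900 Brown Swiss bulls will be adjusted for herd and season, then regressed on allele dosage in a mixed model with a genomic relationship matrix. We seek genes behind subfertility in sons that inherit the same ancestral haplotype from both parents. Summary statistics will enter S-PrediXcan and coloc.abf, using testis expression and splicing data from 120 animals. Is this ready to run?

**Comments**

The draft seeks an effect that needs two copies with a test that credits each copy equally. Such a test expects the middle group to be halfway affected, and loses power when that group is actually normal.

Here the middle group is the heterozygous bulls, who far outnumber affected homozygotes unless the allele is very common. At a frequency of 0.15, only about a quarter of the chi-square signal should survive. Real loci could fall short of significance, and their genes would never reach colocalization.

The dosage weights in S-PrediXcan don't oblige you to accept this. An allele can shift splicing copy by copy while harming only homozygotes, so those weights and recessive statistics can point to one haplotype. The pairing is a usable approximation, although its false-positive rate is unestablished. Amend the protocol as follows.

1. Add scans coded 1/0/0 and 0/0/1, requiring minor allele and tested homozygote frequencies above 0.5%.
2. Retain each variant's more significant recessive result, flipping the sign for 1/0/0.
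3. Where recessive peaks beat additive ones, supply the unthresholded recessive statistics to both programs.
4. Inspect regions away from peaks for inflation, and apply Bonferroni correction separately to genes and intron clusters.
5. Accept significant genes only with PP.H4 above 0.8 in windows of about ±5 Mb.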